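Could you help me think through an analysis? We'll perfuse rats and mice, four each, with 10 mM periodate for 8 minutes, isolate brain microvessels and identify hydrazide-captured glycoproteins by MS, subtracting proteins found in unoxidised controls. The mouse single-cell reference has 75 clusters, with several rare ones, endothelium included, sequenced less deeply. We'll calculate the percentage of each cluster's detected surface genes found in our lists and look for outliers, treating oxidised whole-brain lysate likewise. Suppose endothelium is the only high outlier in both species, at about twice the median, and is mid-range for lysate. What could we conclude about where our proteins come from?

The obvious reading is that your preparation preferentially captures endothelial surface proteins, as expected for a reagent delivered through the vessel lumen.

Sequencing depth could undo that. A shallow cluster's detected genes are mostly its highly expressed ones, whose proteins tend to be easier to find by MS, so its percentage could be inflated. But if that produced the twofold excess, the other rare, shallow clusters should also score highly, and endothelium should stand out against the lysate list, where it has exactly the same denominator. Neither happens, so depth does not explain the outlier. Agreement between species adds reproducibility, although it cannot itself exclude this bias because both use one reference.

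The straightforward reading holds. In both rats and mice, perfusion labelling followed by microvessel isolation yields a glycoprotein set enriched for endothelial proteins relative to whole brain. This is a conclusion about the set as a whole, since many individual proteins are also expressed by other cell types.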